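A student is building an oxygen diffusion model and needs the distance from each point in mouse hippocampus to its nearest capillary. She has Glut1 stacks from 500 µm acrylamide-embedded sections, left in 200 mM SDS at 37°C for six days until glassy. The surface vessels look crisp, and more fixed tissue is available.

**Can these stacks go straight into the model?**

They need checking first. In such sections, antibodies label best after one or two days of SDS and reach less deeply by three, probably because epitopes deteriorate. Crisp surfaces can hide unlabeled interior capillaries, which would inflate distances and predict false hypoxia.

**How should she select a clearing time?**

She should clear matched sections from three mice for one, two or three days, stain for just 18–24 hours and image throughout at fixed settings. In every plane, she segments vessels and subtracts the mean intensity outside them from the mean inside. The best duration keeps this signal above half its peak farthest into the tissue while remaining bright. A dim, flat profile may only mean that fewer epitopes remain to capture antibody.

**When are the distances usable?**

They are usable once sections prepared that way and fully stained, for roughly three days, show labeled vessels through the center. The suggested window rests on few antibodies and laboratories disagree, so she must verify this herself.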